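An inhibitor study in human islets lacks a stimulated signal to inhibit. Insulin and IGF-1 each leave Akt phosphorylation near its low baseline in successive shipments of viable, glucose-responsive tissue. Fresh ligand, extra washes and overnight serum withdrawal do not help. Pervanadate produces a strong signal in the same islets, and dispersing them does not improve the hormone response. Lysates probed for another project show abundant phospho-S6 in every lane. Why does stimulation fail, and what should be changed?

The likeliest cause is feedback from chronically active mTORC1 and S6K, which suppresses IRS-1 and IRS-2 and uncouples both receptors from Akt. That fits high phospho-S6 with low basal Akt, while pervanadate can bypass the block. Isolation and shipping stress may drive it, as can high glucose, abundant amino acids and insulin supplements such as ITS, none of which serum withdrawal removes.

Try damping mTOR while stimulating. Give the insulin sensitizer MSDC-0160 (pilot 10, 20 and 50 µM) with 100 ng/mL IGF-1 for 90 minutes in serum-containing medium. Results vary between labs, so confirm that phospho-S6 falls and phospho-Akt exceeds vehicle and IGF-1 alone. Then test your inhibitor against that response at the lowest effective sensitizer dose, with sensitizer-only and LY294002 controls.

Also check the shipping and culture formulations, and try 24 to 48 hours at low density in insulin-free medium with 5.5 mM glucose. Rest for 2 hours in Krebs buffer with 2.8 mM glucose, 0.1% BSA and no amino acids, then give IGF-1 for 10 minutes. If that suffices, skip the sensitizer.

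Split one shipment between these protocols, the current one, and 20 nM rapamycin overnight, each with and without ligand. Blot Akt Thr308 and Ser473, S6K Thr389, IRS-1, IRS-2 and phosphorylated and total receptor. Rescue by rapamycin supports feedback, but it is poorly reversible and can lower Ser473, confounding the study.

If S6K activity falls without rescue and receptor phosphorylation stays weak, receptor downregulation is more likely, so extend the insulin-free culture. Failing that, try EGF for an inhibitor acting at PI3K or below, or EndoC-βH1 cells if the target is the insulin or IGF-1 receptor.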